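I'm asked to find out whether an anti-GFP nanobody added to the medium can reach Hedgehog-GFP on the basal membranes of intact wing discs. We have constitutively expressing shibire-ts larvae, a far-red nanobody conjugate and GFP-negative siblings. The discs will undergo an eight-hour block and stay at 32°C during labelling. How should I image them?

Nonspecific sticking is the familiar worry, and the GFP-negative siblings will expose that.

I do notice that I'm stopping uptake in tissue already stocked with protein, so the deposit may reflect past production. That would mislead me if I were locating new Hedgehog, which forms apically biased puncta without basal buildup when induced together with the block.

But my question is whether a probe can get to the basal membranes. The GFP there may well be old, and binding to it would demonstrate access just the same.

I'll use the constitutive discs as they are and take basal sections in both channels, focusing on the GFP accumulation. Then I'll look for coincident far-red signal above that of siblings imaged with the same settings.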